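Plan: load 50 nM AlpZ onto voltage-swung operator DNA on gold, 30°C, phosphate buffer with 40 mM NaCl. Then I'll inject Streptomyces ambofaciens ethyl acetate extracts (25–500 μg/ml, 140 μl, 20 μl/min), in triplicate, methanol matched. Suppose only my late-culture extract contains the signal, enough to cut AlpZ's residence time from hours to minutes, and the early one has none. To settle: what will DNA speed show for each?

Let's put the clocks side by side. Loading AlpZ adds drag, so we start with slowed DNA, and release will bring its speed back towards the bare-DNA value. Our injection is 140 μl at 20 μl/min, which gives us seven minutes.

Could the flow alone wash AlpZ off? It removes protein that has already dissociated, but shear on such a small complex is far too weak to pull it loose. If we take an illustrative residence time of two hours, we lose about 6% in seven minutes, and even one hour gives only 11%. With a residence time of two to five minutes, we lose roughly 75–97%. Spontaneous loss would have to be over tenfold faster to compete, and both extracts experience the same flow anyway.

Could we run out of signal molecule? We inject 3.5–70 μg of extract. If the signal were just 0.01% of that, with a mass of roughly 250 Da, we would have about 1–30 pmol, against probably femtomoles or less of bound AlpZ. Flow keeps replenishing it, so depletion is unlikely, although lower doses may occupy AlpZ less fully and release it more slowly.

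Could the crude extract itself alter the readout? Coloured or DNA-binding metabolites could affect fluorescence or motion, especially at 500 μg/ml. Methanol is matched, though, and ethyl acetate carries over little salt. An artefact would have to mimic a progressive recovery to bare-DNA speed that persists in buffer, which is unlikely. Injecting extract over bare DNA would reveal any offset.

So with the late extract, we should see DNA speed rise over minutes towards its protein-free value, faster at higher doses until the effect saturates, and stay up after the injection. With the early extract, the DNA should remain slow, showing only the slight drift seen with methanol-matched buffer. We should reload AlpZ between injections so that each starts at the same occupancy.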